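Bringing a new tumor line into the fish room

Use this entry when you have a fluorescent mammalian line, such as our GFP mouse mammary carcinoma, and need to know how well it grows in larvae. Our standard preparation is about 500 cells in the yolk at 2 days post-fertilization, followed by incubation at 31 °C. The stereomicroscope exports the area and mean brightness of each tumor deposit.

1. Inject a perivitelline group alongside the yolk group, matching cells and temperature. Lines that fail in yolk can flourish elsewhere, and other labs' mixed results cannot settle this for yours.
2. Image every day, recording larval age and graft age. Burden may climb, hold, or fall, and an endpoint can miss a reversal. B16 melanoma, for example, can grow and then plunge at 5 to 6 days post-fertilization.
3. Sum area × mean brightness across deposits to obtain B, and plot 100 × B(t)/B(0). Calibrate against known cell numbers, since brightness is only a proxy.
4. If the pilot peaks, fix that day and report B(peak)/B(0) and B(final)/B(peak), because one rate would blur growth and persistence. If it does not, report B(final)/B(0).
5. Investigate a fall with tolerated dexamethasone versus vehicle. Protection points toward host immunity, but this broadly acting drug cannot establish T-cell rejection. Without protection, check the drug, the larvae, and the reporter.
6. Tally distant foci on their own, since spread can continue during regression.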